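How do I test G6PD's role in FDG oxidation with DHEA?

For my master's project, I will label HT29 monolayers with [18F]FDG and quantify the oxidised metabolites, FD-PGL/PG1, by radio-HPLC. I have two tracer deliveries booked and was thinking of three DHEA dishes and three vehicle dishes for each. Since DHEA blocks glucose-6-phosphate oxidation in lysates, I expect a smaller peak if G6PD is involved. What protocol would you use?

Be ready for a bigger peak. Although 100 µM DHEA stops most glucose-6-phosphate oxidation in lysates, it raises both FDG uptake and the proportion of label in FD-PGL/PG1 in living HT29 cells. So does 50 µM G6PDi-1. That doesn't exclude G6PD: silencing it, with no drug present, removes roughly two thirds of that proportion, whereas silencing H6PD barely shifts it.

Labs don't all get the same results, so spend your first delivery checking the direction. Start with medium containing 1 g/L glucose, add DHEA or vehicle together with the FDG, and harvest after an hour. Measure uptake per cell and divide the FD-PGL/PG1 counts by the total in the trace. An increase makes the peak unusable as a gauge of inhibition, without proving that inhibition failed.

Use the second delivery to answer your enzyme question. Transfect 72 h beforehand with G6PD, H6PD or non-targeting siRNA pools, each at 12.5 nM in its own dishes. Verify the knockdowns by western blot, label without DHEA, and draw your conclusion from those dishes.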